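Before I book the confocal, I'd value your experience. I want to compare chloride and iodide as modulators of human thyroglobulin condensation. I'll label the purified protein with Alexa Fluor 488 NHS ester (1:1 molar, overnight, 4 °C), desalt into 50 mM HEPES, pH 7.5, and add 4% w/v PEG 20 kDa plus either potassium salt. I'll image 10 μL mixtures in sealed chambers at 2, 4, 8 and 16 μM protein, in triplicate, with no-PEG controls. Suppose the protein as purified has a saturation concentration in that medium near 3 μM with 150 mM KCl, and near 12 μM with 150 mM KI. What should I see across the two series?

Droplets should appear wherever protein exceeds its saturation concentration. Could labelling move those thresholds? About one small dye on a 660 kDa dimer barely changes its surface or charge, so I wouldn't expect an appreciable shift. Iodide may dim the fluorescence, but concentrated droplets should remain visible, so score their presence and size. The no-PEG controls should stay uniform.

With KCl, expect nothing at 2 μM, sparse droplets at 4 μM, and progressively more condensed material at 8 and 16 μM. With KI, expect uniform fluorescence at 2, 4 and 8 μM, and droplets only at 16 μM, with less condensed material than in the matching KCl sample.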